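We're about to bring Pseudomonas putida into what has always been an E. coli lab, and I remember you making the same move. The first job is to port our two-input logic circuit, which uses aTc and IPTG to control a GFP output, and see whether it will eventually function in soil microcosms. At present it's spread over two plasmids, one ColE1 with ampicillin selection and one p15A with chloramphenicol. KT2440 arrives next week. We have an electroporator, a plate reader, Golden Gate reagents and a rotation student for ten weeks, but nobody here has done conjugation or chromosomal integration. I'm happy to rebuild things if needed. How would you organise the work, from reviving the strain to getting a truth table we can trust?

I'd rebuild the circuit as one construct, debug it on a plasmid, then integrate it with mini-Tn7 for soil, where you can't maintain selection. Neither ColE1 nor p15A replicates in KT2440, and it naturally tolerates ampicillin and chloramphenicol. Order a kanamycin pBBR1 vector such as pSEVA231, a gentamicin mini-Tn7 vector and the pTNS2 helper now. Everything can go in by electroporation.

- In weeks 1 and 2, revive on LB at 30 °C, freeze stocks and practise with empty vector. Wash an overnight culture three times in room temperature 300 mM sucrose, pulse at 2.5 kV in a 2 mm cuvette, recover for two hours and select on 50 µg/mL kanamycin.
- In weeks 2 to 4, assemble the circuit and a GFP reporter for each input in E. coli, and sequence them. Include tetR and lacI, especially if your old host supplied either. Move the Tet reporter into putida first, because a TetR/PtetA cassette that is tight in E. coli can be almost fully on there without aTc, even at low copy. This varies between designs and labs, so test your exact cassette and backbone with and without aTc, against empty vector.
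- In weeks 4 to 6, titrate each sensor, starting with 0 to 500 ng/mL aTc and 0 to 2 mM IPTG. If one leaks, raise its repressor's expression first. If Tet stays on regardless, swap in a version validated in putida.
- In weeks 6 to 8, coelectroporate the Tn7 construct and helper, select on 30 µg/mL gentamicin and confirm insertion downstream of glmS by PCR. Repeat the titrations, since single copy changes both brightness and repression.
- In weeks 9 and 10, run all four input states with three independent clones on three days, alongside GFP-free and constitutive GFP controls.

Set your pass criterion beforehand, for example tenfold between the lowest ON and highest OFF state, and compare background-subtracted GFP per OD at matched growth phase. Use a defined medium with enough iron, because iron-starved putida makes fluorescent pyoverdine. If the integrated circuit is too dim, try msfGFP with a stronger RBS.

Treat soil as the next project, starting with sterile soil and flow cytometry of extracted cells. Tetracyclines bind strongly to soil, so test aTc availability early with your single-input reporter.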